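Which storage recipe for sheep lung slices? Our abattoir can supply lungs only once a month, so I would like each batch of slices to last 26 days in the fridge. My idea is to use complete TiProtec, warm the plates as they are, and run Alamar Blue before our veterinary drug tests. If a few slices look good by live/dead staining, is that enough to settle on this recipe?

Best answer: No. In human lung slices refrigerated for three to four weeks and rewarmed in their storage solution, TiProtec's iron chelators lower Alamar Blue activity severalfold, and staining can miss the loss. Treat that as a possibility in sheep.

Store slices from one animal for 26 days in three ways: without deferoxamine and LK 614, with both, and with both washed out before rewarming. Run Alamar Blue when drug testing would start. If sheep tissue behaves similarly, chelator-free slices will read above those rewarmed with chelators. Adopt the most active condition, keeping the chelators if readings are close.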